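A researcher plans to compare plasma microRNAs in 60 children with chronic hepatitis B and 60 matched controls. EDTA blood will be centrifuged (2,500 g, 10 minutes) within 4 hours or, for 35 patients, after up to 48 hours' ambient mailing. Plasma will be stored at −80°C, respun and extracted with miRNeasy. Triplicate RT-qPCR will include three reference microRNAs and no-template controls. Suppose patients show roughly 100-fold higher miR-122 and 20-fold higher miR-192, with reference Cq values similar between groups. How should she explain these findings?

The groups differ in handling as well as infection, because 35 patient samples spend up to two days as whole blood. During that time, blood cells can release microRNAs and some plasma microRNAs can decay. Respinning after thawing would not remove material already released. The question is whether this could produce increases of about 6.6 cycles for miR-122 and 4.3 cycles for miR-192.

Leakage is a poor explanation. MiR-122 comes almost entirely from hepatocytes, so blood cells have very little to contribute. MiR-192 is less exclusive, but is enriched in liver, gut and kidney, and a twentyfold rise from blood cells would require substantial lysis. That would probably also lower the reference Cq values, which are similar between groups. Degradation would tend to reduce the patients' signal, making the differences underestimates, and protein-bound or vesicular microRNAs are fairly stable anyway. Mailing may alter the exact ratios, but is very unlikely to create them. Comparing the 25 promptly processed patients with controls would confirm this using data already collected.

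A normalisation artefact is also implausible. The references would have to fall by several cycles in patients, whereas their similar raw values place the difference in the targets themselves.

She should explain the findings as a real increase in circulating liver-derived microRNAs associated with chronic hepatitis B. Likely contributors are leakage from injured hepatocytes and active export from infected ones, in vesicles, protein complexes and surface-antigen particles, so high levels need not imply severe liver damage. Relating the levels to ALT, viral load and surface antigen would help to distinguish these routes. The data do not establish increased expression within the liver or specificity for hepatitis B over other liver diseases.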